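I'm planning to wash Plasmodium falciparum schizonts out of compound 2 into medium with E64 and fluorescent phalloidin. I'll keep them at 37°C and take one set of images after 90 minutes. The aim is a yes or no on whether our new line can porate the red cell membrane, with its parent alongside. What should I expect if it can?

Expect unburst cells with phalloidin outlining the red cell's skeleton, as in the parent.

You are observing through a drug that acts on the pathway, and such drugs can shift the pace of the steps they allow. E64 can roughly double the time to poration. Results differ between labs, so anyone measuring kinetics should check that and time cells without it.

To mislead, however, a delay needs a timed readout or an early cutoff. You're asking only whether poration happens, and 90 minutes is ample. This is the job E64 suits, since it preserves a state that otherwise lasts seconds. Keep it in, and score phalloidin entry as planned.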